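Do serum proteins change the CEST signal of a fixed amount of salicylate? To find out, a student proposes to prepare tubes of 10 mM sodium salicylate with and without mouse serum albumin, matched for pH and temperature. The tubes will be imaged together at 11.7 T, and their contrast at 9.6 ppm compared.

Start from the source of the signal. Saturated salicylate protons exchange into water and reduce its intensity, giving an asymmetry A = [S(−9.6) − S(+9.6)]/S0, where S0 is the unsaturated intensity. For small effects, the increase over background is approximately ΔA = kC, with C the local salicylate concentration and k the response per unit concentration.

In an animal, the injected amount fixes neither term, because delivery, conversion, excretion and tissue conditions intervene. Formulation can then matter greatly. In healthy male mouse kidneys at 11.7 T, 100 µL of 300 mM intravenous aspirin DL-lysine gives roughly threefold the contrast of equimolar sodium salicylate, although aspirin starts out silent.

In these tubes, the pipette fixes C. Subtracting a matching salicylate-free blank from each sample therefore gives ΔA(protein)/ΔA(buffer) = k(protein)/k(buffer), which is exactly the protein effect being sought. Aspirin would only make C depend on an unknown extent of hydrolysis. The student should include the blanks and proceed with sodium salicylate.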